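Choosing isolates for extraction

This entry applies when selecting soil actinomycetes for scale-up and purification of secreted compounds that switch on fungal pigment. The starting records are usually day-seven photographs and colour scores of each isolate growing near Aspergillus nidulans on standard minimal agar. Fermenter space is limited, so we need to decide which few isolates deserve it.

1. Retest pale pairings before rejecting them. Even minimal agar gives dense mycelium that barely colours, possibly because each cell receives too little inducer.
2. Pour buffered agar without added carbon or nitrogen, so that the fungus spreads sparsely.
3. Inoculate each partner on its own inset 15 mm plug of nutrient agar, which keeps feeding local.
4. Include a known inducer and a fungus-only plate, because experience with this design is limited to one pairing.
5. After about seven days at 30°C, prioritise isolates that colour the facing hyphae before contact, provided the fungus alone stays pale.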